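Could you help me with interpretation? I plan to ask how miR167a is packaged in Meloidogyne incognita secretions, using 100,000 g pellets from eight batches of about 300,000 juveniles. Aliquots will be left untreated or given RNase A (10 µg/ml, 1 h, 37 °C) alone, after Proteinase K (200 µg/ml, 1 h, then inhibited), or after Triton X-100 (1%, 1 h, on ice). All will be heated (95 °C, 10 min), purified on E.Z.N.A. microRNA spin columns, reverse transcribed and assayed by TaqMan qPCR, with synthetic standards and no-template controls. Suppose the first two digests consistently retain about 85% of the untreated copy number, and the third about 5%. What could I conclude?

I first want to know whether any treatment could run out. RNase A at 10 µg/ml is about 0.7 µM, ample for trace exposed RNA over an hour. Triton at 1% is about 16 mM, roughly 60 times its critical micelle concentration, so it should dissolve a small pellet's membranes even on ice.

Could Triton instead spoil the measurement? Falling from 85% to 5% is a 17-fold loss, or about four PCR cycles. Nonionic detergent interferes little with silica binding in chaotrope and alcohol, and mostly washes through. Even a pessimistic 1% carryover would leave roughly 0.01% before further dilution, whereas reverse transcriptase and Taq commonly tolerate 0.1%. A Triton-only aliquot would check this directly, but I can't plausibly get four cycles from it.

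I also wonder about the heating, since RNase A can refold on cooling and attack RNA released from ruptured vesicles. But that would hit the RNase-only aliquot too, and its 85% recovery limits any such loss to about 15%.

Finally, Proteinase K is about 7 µM, ten times the RNase concentration, so incomplete inhibition could destroy the RNase and mimic protection. That would weaken this arm, but a standard inhibitor in excess should prevent it. The protein-only explanation would also need a complex that shields RNA well yet fails in a mild detergent that usually spares RNA-protein binding, which seems unlikely.

I would conclude that most of the pelleted miR167a, roughly 80 to 85%, is protected by a detergent-sensitive lipid structure, most likely inside extracellular vesicles, with little exposed or protected by protein alone. It could still be protein-bound within them. This says nothing about miR167a left in the supernatant, the vesicle subtype, or which organism made it, a separate question given that miR167 is a plant microRNA family.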